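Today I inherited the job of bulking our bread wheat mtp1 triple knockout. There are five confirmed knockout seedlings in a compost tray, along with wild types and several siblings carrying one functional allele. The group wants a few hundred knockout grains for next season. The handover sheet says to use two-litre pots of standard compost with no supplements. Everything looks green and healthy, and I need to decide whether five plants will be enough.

Seed counts from these knockouts depend on how much zinc reaches the flowers. Their nodes cannot retain the surplus, so standard compost can sterilise anthers and carpels alike. More plants would not help me. Neither would soil with half the zinc, where they grow tall but set no selfed seed.

I will therefore wash the roots bare and transplant into half sand, half perlite by volume, including wild types for comparison. My feed will have 0.005 µM ZnSO₄. The millimolar components are KNO₃ (5), NaNO₃ (2), Ca(NO₃)₂ (1.5), MgSO₄ (1), KH₂PO₄ (0.5) and MES (2.5, pH 5.8). The other micromolar ones are FeEDTA (25), KCl (5), H₃BO₃ (1), MnCl₂ (0.6), CuCl₂ (0.2) and Na₂MoO₄ (0.1). I will feed every Monday, Wednesday and Friday until maturity.

Since this rescue has had little replication, I will check for iodine-black pollen just before anthesis and measure anther zinc if starch is missing. The single-allele siblings can stay in compost as insurance, though each replacement knockout means screening at least 30 seeds.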